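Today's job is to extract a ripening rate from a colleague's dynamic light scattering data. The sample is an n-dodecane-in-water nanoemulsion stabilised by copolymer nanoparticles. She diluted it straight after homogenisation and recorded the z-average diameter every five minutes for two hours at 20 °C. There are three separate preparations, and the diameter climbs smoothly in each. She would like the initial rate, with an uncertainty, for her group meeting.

Are z-averages good enough here? They become unreliable when such emulsions are stored for weeks, because the distribution can widen or gain a second population while the average stays put. A storage claim would call for a measurement that separates droplets by size.

These readings, though, cover the first two hours of fresh, diluted samples, and she wants only the initial rate. Light scattering follows ripening well enough in that window, so I will do the ordinary analysis on the data I have.

I will halve each diameter to get the radius r, cube it, and plot r³ against time in seconds. For each preparation I will fit r³ = r₀³ + ωt, where r₀ is the starting radius and the slope ω is the rate in nm³/s. A glance at the residuals will show whether the plots are roughly linear, as expected.

Then I will send her the mean and standard deviation of the three slopes, labelled as the initial rate over two hours at 20 °C. No further measurement is needed.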